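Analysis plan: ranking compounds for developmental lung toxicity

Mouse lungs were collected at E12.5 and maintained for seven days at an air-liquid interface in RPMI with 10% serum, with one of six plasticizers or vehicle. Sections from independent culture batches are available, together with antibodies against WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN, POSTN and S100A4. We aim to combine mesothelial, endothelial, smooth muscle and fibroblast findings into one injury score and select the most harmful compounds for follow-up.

Only markers validated in day-seven vehicle controls will enter the score. WT1, ALDH1A2 and KDR can fail to reproduce their embryonic patterns in this culture system alone. Scoring against embryonic anatomy would therefore assign injury to normal explants and could distort the ranking.

1. We will first stain vehicle explants from independent batches alongside identically processed, uncultured E14.5 lung. Failure confined to explants will suggest a culture effect. Failure in both will prompt troubleshooting of the stain.

2. We will retain markers that reproducibly label the expected structures. The leading candidates are EMCN for endothelium, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix, which tend to keep their in vivo patterns. S100A4 may serve for fibroblasts without showing its complete pattern.

3. Mesothelium will be entered as not assessable unless the controls validate a marker. We will not assume an outline on any surface, including the one facing air, or merge WT1 and ALDH1A2 as a remedy. Without validation, no coverage will be calculated.

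4. Scorers will be instructed that missing, patchy or misplaced WT1 or ALDH1A2 is not in itself evidence of toxicity or poor handling.

5. We will test the rubric on coded controls. If they are rated abnormal, we will revise the criterion or remove the marker before scoring treated lungs.

6. Each explant's injury score will be the sum of its validated compartment scores divided by the number of those compartments. The same compartments will be used in every group, and compounds will be ranked by their mean difference from batch-matched vehicle.

7. If mesothelium is excluded, the report will state that the ranking does not address it. Follow-up would require a validated shorter culture or lineage label.

Evidence on these marker failures is sparse and qualitative, with their onset and cause unknown, so our own controls will decide the final panel.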